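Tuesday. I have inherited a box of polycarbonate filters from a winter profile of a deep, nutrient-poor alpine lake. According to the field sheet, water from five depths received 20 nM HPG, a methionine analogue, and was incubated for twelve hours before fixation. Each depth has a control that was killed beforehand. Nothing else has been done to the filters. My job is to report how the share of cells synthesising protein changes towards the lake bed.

Slow cells carry very little label, so many will sit barely above the surrounding glow. If I lose them, I will report them as inactive. Our habit of starting with agarose would about double that glow, and our standard azide would reveal only around half as many cells as copper-chelating picolyl azide. Extra copper is unlikely to rescue it.

So I will put bare wedges into 300 µl of fresh copper click mixture with 5 µM Alexa Fluor 488 picolyl azide, for 30 minutes in the dark at room temperature. They then get three washes in 20 ml of ultrapure water and 10 minutes at 37 °C. Any embedding can wait until then.

The membrane glows too. Drying the wedges cell-side down on 3% gelatine slides and lifting off the filter should leave a third of the background.

I need 800 DAPI-stained cells per replicate, one fixed exposure near two seconds, and a cutoff passing under 2% of killed cells. These gains rest on few replicates, so I will try spare pieces first and compare counts before and after transfer.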